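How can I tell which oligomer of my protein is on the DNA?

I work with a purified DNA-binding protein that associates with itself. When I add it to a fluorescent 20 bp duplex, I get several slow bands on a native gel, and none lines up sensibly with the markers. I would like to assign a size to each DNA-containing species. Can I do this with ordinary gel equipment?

Best answer: Try fixing the binding reaction gently and following your probe on an SDS gel. People often dismiss this because glutaraldehyde is poor at reacting with duplex DNA, so they expect all the label at the front. With p53, however, probe stays with the tetramer and its multiples. You get a size estimate that native mobility, which also reflects charge and shape, cannot supply.

Bind for 15 minutes at 25°C, then treat with fresh glutaraldehyde for 20 minutes. Test 0.01–0.5% and stay near the lowest level that preserves your oligomer. Add SDS buffer, don't boil, and run a 4–12% MOPS gel at 150 V and 4°C. Image the fluorescence, stain for protein and superimpose the two. A stained band that also fluoresces is an assembly carrying DNA.

This is established for human and mouse p53, so verify retention for yours against unfixed and probe-only lanes. Include protein alone, a nonbinding mutant and a differently labelled nonspecific competitor. Don't fit a Kd, since nobody knows what fraction of bound probe survives.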